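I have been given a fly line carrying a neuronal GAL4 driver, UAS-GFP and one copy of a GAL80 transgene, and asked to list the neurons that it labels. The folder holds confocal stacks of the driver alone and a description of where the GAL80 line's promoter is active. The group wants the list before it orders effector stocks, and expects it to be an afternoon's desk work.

I could cross off every cell where the promoter is reportedly active, but I would probably cross off too many. GAL80 works by binding GAL4, so each cell needs enough to match its driver. A promoter that looks bright through GAL4 amplification may supply very little.

Antibody staining for the promoter's native protein is a better guide, though even that can overpredict. With DvPdf-GAL4, one Cry-GAL80 copy turns off the fifth s-LNv and the CRY-positive LNd, yet the PDF-positive s-LNvs stay green despite containing CRY. That pattern is qualitative and specific to the pairing, so I need my own images.

I will pencil in loss where the protein is present and the driver moderate, retention where it is undetectable, and possible escape wherever the driver is strongest. Then I will image this exact genotype beside siblings without GAL80, identifying cells with an independent antibody and scoring fibres as well as cell bodies. If unwanted cells persist, I will try two copies and image again. The group gets the list I observe.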